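A sample keeps changing for as long as its reactive ingredients remain together. Thawed, unfixed human brain, soaked warm in metal salts to stain its neurons, digests itself, probably before the stain gets inside. Few neurons appear unless the jar is kept cold. Immersion in a harsh reagent is no guarantee that chemistry has stopped.

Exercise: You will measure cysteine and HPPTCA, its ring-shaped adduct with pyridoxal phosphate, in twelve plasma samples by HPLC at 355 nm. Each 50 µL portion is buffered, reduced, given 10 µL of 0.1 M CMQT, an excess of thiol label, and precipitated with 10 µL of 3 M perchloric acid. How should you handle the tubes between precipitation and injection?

Solution: The acidified tube, like the staining jar, still holds things that can react, so its contents may depend on time and temperature. But whereas digestion destroys what the microscopist wants, this reaction creates your signal. Copying the ice bath and injecting promptly would miss much of it.

Remaining CMQT labels HPPTCA slowly in acid, probably as the ring opens. Its peak grows for about five hours and then stays steady, while cysteine's barely changes. Hold samples and calibrators for five hours at room temperature, leaving the acid and CMQT in place. Then centrifuge for ten minutes at 12,000 × g and inject within 48 hours.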